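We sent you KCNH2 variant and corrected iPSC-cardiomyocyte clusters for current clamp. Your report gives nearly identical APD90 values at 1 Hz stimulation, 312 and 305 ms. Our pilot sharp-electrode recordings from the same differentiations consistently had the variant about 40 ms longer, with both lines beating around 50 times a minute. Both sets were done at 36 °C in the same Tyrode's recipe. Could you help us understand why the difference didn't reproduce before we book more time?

My best bet is that pacing masked the difference, although going from 50 to 60 beats a minute is unlikely to erase 40 ms alone.

I would check these in order:

1. Pacing may have narrowed the gap. If the variant speeds hERG deactivation, less outward current remains in late diastole, so spontaneous beats start more depolarised, probably altering other channels' availability. A stimulus pre-empts that drift. This mechanism is uncertain, so check your pilot and any unpaced stretches in our files for a depolarised take-off potential, slower upstroke and longer APD20. Maximum diastolic potential can look normal. We should also check whether clusters with long action potentials were excluded for poor capture.

2. Recording conditions may have changed repolarisation. Whole-cell dialysis, seal leak and holding current can all shift APD, whereas sharp electrodes disturb the cytoplasm less. We should compare diastolic potentials, injected current and early versus late sweeps. Drift after break-in would favour using perforated patch.

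3. Sampling may have differed. Culture age and the proportion of ventricular-like cells both matter, and with small groups either estimate could be off by tens of milliseconds.

Before booking, please send your pilot traces, cycle lengths and culture ages so we can analyse both sets identically. A shorter variant APD in our recordings would suggest pacing or selection, while a longer corrected APD would suggest IKr rundown.

If that doesn't settle it, I'd run one small, blinded session with perforated patch, recording each cluster unpaced without holding current and then at 1 Hz. If the APD and take-off differences both vanish with pacing, that supports masking. The fallback is pacing during your sharp-electrode recordings.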